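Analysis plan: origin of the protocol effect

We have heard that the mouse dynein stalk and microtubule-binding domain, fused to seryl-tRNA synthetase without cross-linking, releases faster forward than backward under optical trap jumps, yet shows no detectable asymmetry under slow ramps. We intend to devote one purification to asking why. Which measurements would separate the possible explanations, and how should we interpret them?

Vary only the jump's rise time, holding the plateau force fixed, and compare the rates with slow ramps on the same preparation. This is the first test to try because simply repeating both assays changes loading speed, the moving component, force history and event analysis together.

The loading spike, which can reach about 25,000 pN/s, might alter how the bond breaks. Alternatively, the bond may be unaltered, with jump event selection biasing rates, or ramps breaking it near 1 pN and missing asymmetry at higher forces.

We will first obtain reference ramps at a nominal 5.6 pN/s. Above 0.5 pN, the unbinding rate is the measured loading rate times the rupture-force probability density, divided by the surviving fraction. We will choose a plateau that both assays sample well, confirm the disagreement there, and lengthen the rise, checking that few bonds break during it.

The forward rate is our primary outcome, since backward rates agree between protocols. If it approaches the ramp value, we will favor loading history. If it stays put, we will examine the other protocol differences next.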